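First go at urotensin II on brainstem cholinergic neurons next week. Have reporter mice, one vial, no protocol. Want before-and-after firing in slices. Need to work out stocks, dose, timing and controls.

I'd start with 300 nM in the bath, once per slice, since washout can be slow and responses may desensitize. Target the laterodorsal or pedunculopontine tegmental nucleus, where cholinergic cells express the receptor and you should expect excitation.

Spin the vial down and make a 100 µM stock in sterile water, unless the data sheet specifies otherwise, using the net peptide content. Freeze single-use aliquots in low-binding tubes. Adding 60 µl to 20 ml of ACSF just before use gives 300 nM.

Record at about 32 °C and 2 to 3 ml/min, allowing five minutes of stable baseline, five of peptide and at least twenty of wash. Measure the line's delay beforehand. Follow spontaneous firing, and run 1 s current steps before and during the response from the same holding voltage, around −60 mV. Exclude cells whose access changes by over 20%. If firing runs down, switch to cell-attached recording.

Interleave vehicle runs, and include 10 µM NBQX, 50 µM D-AP5 and 10 µM gabazine to block fast glutamate and GABA input. Later, confirm a direct depolarization in 0.5 µM TTX and test a UT antagonist such as SB-657510. Reporter-negative neighbors make a useful comparison.

If the first few healthy cells do nothing, try 1 µM before doubting the vial. If peptide is scarce, puff that concentration locally.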